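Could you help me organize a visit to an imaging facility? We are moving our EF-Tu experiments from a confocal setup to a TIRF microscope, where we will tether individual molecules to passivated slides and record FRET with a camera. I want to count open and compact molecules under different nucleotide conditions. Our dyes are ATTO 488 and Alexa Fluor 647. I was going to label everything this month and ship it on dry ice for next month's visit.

Arrange to label at the facility, or just before traveling, and carry the protein unfrozen, on ice and dark. Thawing can leave labeled EF-Tu with a spurious population at efficiency 0.9–1, even after flash-freezing in 25% glycerol. That problem arises in the sample, so your camera could count it as compact too. Record fresh GDP replicates on the TIRF instrument first. Ship frozen tubes only as reserves, and test each with GDP, because the effect is erratic. Relabel whenever the fraction above 0.9 rises beyond the spread of those replicates.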